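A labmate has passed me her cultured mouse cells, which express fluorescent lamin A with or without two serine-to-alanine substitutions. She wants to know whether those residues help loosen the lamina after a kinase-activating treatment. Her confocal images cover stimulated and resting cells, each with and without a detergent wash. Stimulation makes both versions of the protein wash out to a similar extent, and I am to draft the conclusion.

I should measure lamin's distribution in the unwashed cells before concluding anything. Other phosphorylated sites could preserve washout while the inward shift is impaired. Using one central section per nucleus, I'll divide mean rim by mean interior intensity, subtracting background from both first. For each independent culture, I'll divide the stimulated average by the resting average and compare constructs. A smaller drop in the mutant would suggest that the serines contribute. The reasoning comes from a few worm mutants, so I must verify that stimulation lowers this ratio for normal lamin A.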